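Losses during cleanup are easily mistaken for scarcity in the original material.

When bacteria are harvested from seawater, a fibrous prefilter can remove many cells much smaller than its rating, probably by trapping them internally. Careful counting downstream cannot restore them, so a coarser cartridge is needed.

When stained bacterial films are measured by dissolving their dye in ethanol, some dye can stay in the film, masking a treatment effect until acetic acid releases it. Both readouts miss whatever the preparation holds back.

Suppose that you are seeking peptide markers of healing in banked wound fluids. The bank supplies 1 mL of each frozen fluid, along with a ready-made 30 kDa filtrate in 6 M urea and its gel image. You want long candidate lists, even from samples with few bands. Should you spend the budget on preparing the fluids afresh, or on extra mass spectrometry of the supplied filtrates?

The second option starts after a separation, and no instrument detects what never reached the tube. Like the cartridge or the film, the filter and its retained proteins probably kept some of the target. Lists would be short, and useful markers could be overlooked.

Prepare afresh, but change the buffer, because urea alone gives few bands and fewer identifications than urea with an additive.

1. Mix 100 µL of fluid with 300 µL of fresh 8 M urea, including 0.05% RapiGest or 0.1% trifluoroacetic acid (final concentrations).
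2. Leave for 30 minutes at room temperature.
3. Filter at 14,000 g for 30 minutes, wash with 100 µL of buffer, and pool.
4. Re-extract every sample with a sparse urea-only gel this way before judging it peptide-poor.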